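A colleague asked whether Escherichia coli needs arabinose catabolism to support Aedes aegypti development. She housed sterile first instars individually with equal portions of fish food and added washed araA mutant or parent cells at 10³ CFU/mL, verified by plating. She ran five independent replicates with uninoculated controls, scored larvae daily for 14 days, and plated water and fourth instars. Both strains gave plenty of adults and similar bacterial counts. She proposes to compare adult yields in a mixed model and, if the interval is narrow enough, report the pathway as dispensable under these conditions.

Her plan is sound. Matching adult yields can mislead when larvae receive a heavy inoculum, around 10⁸ CFU/mL, probably because so many broth-grown cells deliver nutrients that bacteria would otherwise have to make from the diet. She started with washed cells at 10³ CFU/mL. Her bacteria had to build nearly all their biomass in the wells, so their metabolism has already been tested. She can go ahead with the data she has.

1. Check the controls. Uninoculated wells should have stayed sterile with their larvae stalled, and the parent should have supported development in every replicate.

2. Classify each larva at day 14 as adult, stalled or dead. Keep all three outcomes in the denominator, and report stalling and death separately.

3. Fit the binomial mixed model adult ~ strain + (1 | replicate) to the inoculated larvae. The replicate term allows for variation between batches. With one mutant and one dose, there is a single contrast and no multiple comparison correction to make.

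4. Express that contrast as the difference in the proportion of adults, mutant minus parent, with a 95% confidence interval. Judge it against the smallest loss that would matter biologically, chosen before looking at the fit. A nonsignificant P value alone does not establish similarity.

5. Present the viable counts from water and fourth instars alongside the yields, so readers can see that the mutant multiplied and colonised as the parent did.

6. If the interval excludes a meaningful loss, make the claim. If it is too wide, call the result inconclusive and add independent replicates under the same conditions. Should a deficit emerge, confirm it by complementation.

With a sufficiently narrow interval, she can write that bacterial arabinose catabolism is dispensable for reaching adulthood at 10³ CFU/mL on this fish food. The dose and diet belong in that sentence, since another food could make different demands on the bacteria.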